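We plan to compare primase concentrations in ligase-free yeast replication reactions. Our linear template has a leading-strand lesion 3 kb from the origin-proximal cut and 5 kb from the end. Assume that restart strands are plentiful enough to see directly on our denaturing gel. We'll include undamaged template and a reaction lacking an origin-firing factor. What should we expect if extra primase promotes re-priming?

Replication-independent labelling is the usual fear, but your reaction without origin firing will reveal it.

Assigning a process to one band is risky if another product can occupy it. That happens when rare re-primed daughters are enriched by resistance to a cut about 20 nucleotides past the lesion: some lagging-strand daughters survive too and swell the full-length band. The confusion depends on scoring intact duplexes. You can see the restart strands themselves, and denaturation sends unligated Okazaki fragments far below them.

So run the gel as planned, with no enrichment or staggered sites. Expect a 3 kb stalled strand and a restart strand just short of 5 kb, both absent from your controls. If primase promotes re-priming, the restart signal should strengthen relative to the stalled strand.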